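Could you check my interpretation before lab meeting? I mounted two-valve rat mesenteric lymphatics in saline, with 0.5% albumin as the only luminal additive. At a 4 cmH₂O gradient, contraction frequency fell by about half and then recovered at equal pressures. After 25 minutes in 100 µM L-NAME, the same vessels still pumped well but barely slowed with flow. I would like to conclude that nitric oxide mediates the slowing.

Rejecting these data because the perfusate lacked arginine would discard a valid result. Ordinary albumin saline usually fails at this gradient in segments with three or four valves, probably through inadequate shear. Those need help such as 1 mM luminal L-arginine, which can then defeat L-NAME. Your segments have two valves and respond unaided, with no supplement competing against the blocker. Proceed with the usual paired analysis. Express frequency during flow relative to each condition's own baseline, compare before and after L-NAME, and report the slowing as largely dependent on nitric oxide.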